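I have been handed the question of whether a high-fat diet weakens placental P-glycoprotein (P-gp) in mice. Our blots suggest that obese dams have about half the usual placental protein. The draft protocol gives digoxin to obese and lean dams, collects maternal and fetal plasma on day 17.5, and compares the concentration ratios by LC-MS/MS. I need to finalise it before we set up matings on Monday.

These ratios arise as drug crosses two syncytiotrophoblast layers, with P-gp between them on the fetal-side layer's apical membrane. Connexin26 junctions join the two cytoplasms. Digoxin is narrow and crosses membranes poorly, so it probably takes the junctions and misses the pump. I could lose half the activity and see almost nothing, however well digoxin works in brain.

My main change is therefore to use paclitaxel. It is lipophilic, and its minimal projection diameter of 1.6 nm exceeds the roughly 1.4 nm pore. Any substitute would need both properties, and molecular weight won't tell me that.

Will the signal suffice? The expected fold change is R/[1 + a(R − 1)], where R is the steady-state plasma ratio in knockouts relative to wild types and a is the activity remaining. With R around seven and a at 0.5, I expect a rise of about three quarters. Digoxin would rise by under a fifth.

I'll start at 3 µg/h subcutaneously for 48 hours and verify the plateau with timed samples. A bolus would reflect transfer rate, and whole fetuses would bring in their own tissue P-gp, so I need steady-state plasma. Fetal levels may be just 1–3% of maternal, so the assay should quantify 0.2 ng/mL.

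Diet could also alter protein binding. I'll run equilibrium dialysis on maternal and fetal plasma from each group, then calculate unbound ratio = total ratio × fetal unbound fraction/maternal unbound fraction. Matings must be tightly timed, because fetal albumin roughly triples in the two days before collection.

For attribution, I'll include inhibitor or knockout controls and quantify labyrinth MDR1A and MDR1B. An unbound ratio below one isn't enough, since that persists without P-gp.

The bypass is inferred and the size rule rests on few drugs, so those controls also check my probe. I won't extend the effect sizes to humans.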